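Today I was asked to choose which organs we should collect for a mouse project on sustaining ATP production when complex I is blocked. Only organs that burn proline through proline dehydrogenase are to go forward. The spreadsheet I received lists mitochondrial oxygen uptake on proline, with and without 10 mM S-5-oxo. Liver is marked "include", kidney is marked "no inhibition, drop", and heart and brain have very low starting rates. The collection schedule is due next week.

I can't drop kidney on this basis. S-5-oxo at 10 mM restrains liver respiration on proline, but kidney mitochondria carry on almost normally despite using proline dehydrogenase (ProDH). We could discard a perfectly suitable organ. Heart and brain are different, since their small signals fit their low ProDH activity.

I need to repeat the selection with tetrahydro-2-furoic acid (THFA), which inhibits in kidney as well as liver. I'll use 5 mM proline and 2 mM ADP, then 2, 5 and 10 mM THFA. Proline competes, so I won't vary it. I'll exclude glutamate and malate to avoid masking, and succinate to avoid synergy. Any S-5-oxo repeat gets a liver control.

Because the tissue effect is unexplained and comes from a single laboratory, I also want direct enzyme measurements at equal inhibitor doses. Each tube gets 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C. I'll stop with half a volume of 10% trichloroacetic acid and add a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Half an hour later, I'll read 440 nm against a no-proline blank. Absorbance divided by (2.58 × path length in cm) gives me millimolar product.

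For attribution, I need THFA-sensitive polarization that tolerates rotenone and atpenin A5 but is abolished by myxothiazol.

Then comes the project's real question. After ADP, rotenone and proline, I'll add oligomycin. If potential increases, the synthase was producing ATP, and if it decreases, the synthase was running backward. THFA ought to cancel any advantage from proline, and additional glutamate ought not to supply it.

I'll pencil in both liver and kidney. If kidney passes these checks, it stays on the schedule however resistant it is to S-5-oxo.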